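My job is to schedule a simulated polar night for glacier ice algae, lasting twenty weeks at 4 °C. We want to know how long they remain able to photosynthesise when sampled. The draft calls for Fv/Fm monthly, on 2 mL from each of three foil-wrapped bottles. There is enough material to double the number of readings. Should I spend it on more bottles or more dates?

Either way, I'd be timing the loss of a function by watching one of its prerequisites. A prerequisite can remain when later steps fail, which makes success look better than it is. Malaria cysts in a mosquito's gut do this in hot conditions, when many infections never reach the salivary glands.

Here Fv/Fm reflects the potential of photosystem II, while the later step is sustained electron flow. I could overstate the duration by months, and extra bottles would only narrow the error bars around that mistake.

These algae can keep a field-like ratio near 0.5 after transport becomes undetectable, and in darkness the two can part within three weeks. So I'll choose more dates, starting at day zero and going weekly at first. Every sample gets a rapid light curve, nine 20-second steps to saturating light, and I'll follow maximum transport against its starting value. Dates without a curve can show only that variable fluorescence remains.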